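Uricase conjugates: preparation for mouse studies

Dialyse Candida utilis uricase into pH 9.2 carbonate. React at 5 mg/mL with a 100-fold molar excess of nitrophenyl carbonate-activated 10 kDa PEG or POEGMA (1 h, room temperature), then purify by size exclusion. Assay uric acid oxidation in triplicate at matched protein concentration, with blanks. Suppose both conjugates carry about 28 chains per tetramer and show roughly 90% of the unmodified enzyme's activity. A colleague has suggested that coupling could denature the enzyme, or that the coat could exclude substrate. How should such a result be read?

Let's imagine that the 90% turns out to be wrong, despite clean blanks and tight triplicates, and trace back to where that could happen. Denaturation and substrate exclusion would both lower the measured rate, so our assay already sees them. For either to be serious, something else must be inflating the ratio.

Our first candidate is the reference. If the unmodified enzyme had also been damaged in carbonate, we could be comparing two poor preparations. But Candida uricase works best at mildly alkaline pH, and an hour at pH 9.2 at room temperature is gentle treatment for it. Comparing the reference's specific activity with that of the starting stock would close that gap.

Next we have the protein measurement, which activity blanks cannot check. If we underestimated conjugate protein, we would add extra enzyme and hide a loss. To make 50% activity look like 90%, though, we would need to add 1.8 times too much, and do so with both polymers. Size exclusion removes released nitrophenol and free polymer, and residual ultraviolet absorbance would make us overestimate protein, pushing apparent activity down. An error that large in the flattering direction is unlikely.

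Now let's consider whether the coat should block substrate at all. We have about seven hydrated, mobile chains per subunit, while urate is only about 168 Da and oxygen is smaller still. Such a layer can hinder antibodies and proteases while letting these molecules diffuse through readily. Saturating urate could conceal a modest change in Km, but not real exclusion.

We should therefore take the result at face value. Both conjugates are heavily modified and retain about 90% of their activity under the assay conditions, with denaturation and restricted access together costing only about a tenth. On activity grounds, both are fit to take forward to the mouse studies.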